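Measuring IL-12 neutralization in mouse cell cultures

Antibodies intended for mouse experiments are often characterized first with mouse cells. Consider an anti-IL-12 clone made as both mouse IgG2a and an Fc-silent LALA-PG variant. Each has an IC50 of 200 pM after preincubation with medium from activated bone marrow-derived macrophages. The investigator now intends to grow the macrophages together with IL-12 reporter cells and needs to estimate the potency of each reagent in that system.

The working prediction is 200 pM for IgG2a and about 2 nM for the silent variant, with a range of 1-4 nM for the latter.

Two opposing effects account for this. Cytokine released continuously near its target cells appears harder to neutralize than cytokine already exposed to antibody. Mouse IgG2a, however, binds CD64 and can capture cytokine at the macrophage surface, offsetting the difficulty. A forecast that includes only capture leaves the silent variant at 200 pM and puts IgG2a near 20 pM, making both values about ten times too optimistic.

The comparison proceeds as follows.

1. Establish preincubation baselines with the reporter readout that will be used in co-culture.
2. Prime the macrophages overnight with 10 ng/mL mouse IFNγ and verify surface CD64.
3. Set the highest dose at 100 times the largest expected IC50, here 400 nM, and prepare twelve threefold dilutions.
4. Optimize density and stimulation. Conditions for THP-1 cells, namely 250,000 producers, 20,000 reporters and 8 µg/mL R848 in a 96-well format, provide a reference, although macrophages may need sparser plating.
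5. Locate the signal maximum without antibody. In the main experiment, add antibody with the stimulus and read at that maximum.
6. Fit four-parameter curves with two defined plateaus and average the log IC50s of independent runs. State how far each reagent moved from baseline and how far apart they finished.

An Fc effect should follow the constant region when formats are exchanged and disappear in conditioned medium. IL-12 transcript measurements test for altered production, while CD64 blockade should weaken IgG2a if that receptor provides the anchor.

These estimates are borrowed from sparse evidence on human IL-23, and their explanation is provisional, so a pilot titration must confirm them in mouse cells. No IgG2a advantage is expected with producers lacking Fc receptors, and competing IgG could diminish it in animals.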